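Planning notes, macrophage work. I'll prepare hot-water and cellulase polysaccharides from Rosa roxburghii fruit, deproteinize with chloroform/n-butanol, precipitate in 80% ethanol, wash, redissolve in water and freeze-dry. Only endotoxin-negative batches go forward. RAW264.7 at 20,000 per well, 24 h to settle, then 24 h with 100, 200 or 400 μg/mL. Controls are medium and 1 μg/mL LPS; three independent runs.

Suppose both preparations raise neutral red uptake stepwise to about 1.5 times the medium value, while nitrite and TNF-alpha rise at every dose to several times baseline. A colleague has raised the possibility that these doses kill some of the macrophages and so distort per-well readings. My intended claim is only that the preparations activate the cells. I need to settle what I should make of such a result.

Neutral red accumulates in the acidic lysosomes of living cells, which spend ATP to maintain the pH gradient that traps it. Dead cells do not retain it. Nitrite builds up when cells induce nitric oxide synthase and keep it running for hours, and TNF-alpha is largely made on demand, with little stored in resting macrophages. All three readings therefore depend on living, working cells.

Could killing at these doses produce my result? Losing cells would pull each per-well value down, whereas all three go up. If, for illustration, a fifth of the cells were lost, a neutral red reading of 1.5 times control would mean nearly 1.9 times the uptake per survivor. Lysis would not release enough preformed TNF-alpha or nitrite to give severalfold increases either.

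For death to mislead me, it would have to be extensive enough for debris to drive the response in the remaining cells. That fits poorly with dye uptake climbing all the way to 400 μg/mL, where substantial toxicity should bend the curve downward. I cannot exclude a little cell loss, but it would make me underestimate the response per cell. It would matter for a claim that the preparations are nontoxic, or if I were interpreting a fall in secretion, and I am doing neither.

I should take the result at face value. The batches are endotoxin-negative, the medium wells set the baseline, and LPS shows that the cells can respond. I will report each readout per well relative to medium, with the variation across the three independent runs and the LPS values alongside.

The conclusion will be that both the hot-water and cellulase preparations activate RAW264.7 macrophages at 100–400 μg/mL over 24 hours, raising neutral red uptake dose-dependently to about 1.5 times control and increasing nitric oxide and TNF-alpha production severalfold.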